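How can a real effect leave two groups looking alike?

In malaria parasites, withdrawing a drug can be made to deplete a transport protein. But control parasites kept on the drug may already transport poorly, possibly because expression is never fully restored. The shared defect drops out of the comparison.

In rats, injected vancomycin serves as a gut-sparing control for oral doses. Given repeatedly into the abdomen, however, it also lowers microbe-related metabolites, perhaps by reaching the gut in bile. Both controls have moved partway toward the treated state.

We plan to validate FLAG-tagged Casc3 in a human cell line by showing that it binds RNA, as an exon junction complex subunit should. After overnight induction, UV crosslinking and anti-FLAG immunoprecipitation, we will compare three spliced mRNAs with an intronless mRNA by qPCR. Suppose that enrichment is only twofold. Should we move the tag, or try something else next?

A small gap from an unverified baseline can mean that both sides are affected.

| Case | Presumed baseline | What it may share | Mistaken verdict |
|---|---|---|---|
| Parasites | Kept on drug | Impaired transport | Protein unimportant |
| Rats | Injected | Gut exposure | Microbes unimportant |
| Casc3 | Intronless mRNA | Binding | Fusion defective |

If the reference were fivefold above background, that twofold would really be tenfold, and we might discard a working line.

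Casc3 and eIF4A3 crosslink to intronless mRNAs as a class, so the ratio shows preference for spliced RNA and can understate enrichment. Results differ among labs, and this particular reference may or may not be bound. Find out before recloning.

- Run the same amount of anti-FLAG on cells lacking the fusion.
- Measure every amplicon in both lines' inputs and pull-downs, including two or three intronless mRNAs with no-RT controls.
- Divide each amplicon's tagged percent input by its untagged value.
- Accept a negative only if its recovery is near the untagged control and unchanged by confirmed depletion of the fusion.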